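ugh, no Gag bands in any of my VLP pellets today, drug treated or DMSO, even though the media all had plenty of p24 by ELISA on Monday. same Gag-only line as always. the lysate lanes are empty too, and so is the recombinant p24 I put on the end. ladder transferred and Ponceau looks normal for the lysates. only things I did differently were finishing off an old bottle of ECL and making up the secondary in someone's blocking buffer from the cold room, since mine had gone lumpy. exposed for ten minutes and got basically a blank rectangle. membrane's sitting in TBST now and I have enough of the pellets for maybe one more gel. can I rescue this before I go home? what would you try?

Yes, you can probably rescue this membrane in about two hours, so save the pellets. The blank recombinant p24 and normal Ponceau point to failed detection. My best bet is sodium azide in the borrowed buffer, since it's a common preservative and inhibits HRP. Dead ECL comes next, followed by a wrong or bad antibody.

First, rinse the membrane, add fresh ECL (borrow some that worked this week) and image for a minute or two. If bands appear, it was the old bottle and you're done. Otherwise:

- Wash three times for five minutes in TBST. There's no need to strip, as the primary should still be bound.
- Make new secondary in fresh 5% milk in TBST, or plain TBST if there's no good milk. Check that it's the HRP conjugate and matches your primary's host species.
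- Incubate for 45 to 60 minutes at room temperature at your usual dilution. Washing alone may not revive the inhibited HRP.
- Wash another three times, add fresh ECL and try exposures from ten seconds to five minutes.

While it incubates, add 1 µL of secondary stock to 100 µL of fresh ECL in the dark. It should glow blue, and if it doesn't, borrow another secondary. If you have any of today's diluted secondary left, compare 10 µL of that with the new dilution, each in ECL, on the imager. Signal from only the new one implicates the borrowed buffer.

If the p24 control is still blank, put the membrane in fresh primary overnight at 4 °C and finish tomorrow. That's also a good option if you'd rather leave now. Before using the last of the pellets, get your reagents working on a dot of recombinant p24.

When the signal returns, expect your Gag-only samples at about 55 kDa and the control near 24 kDa. If only the control and lysates show, try a more sensitive substrate before blaming the pelleting.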